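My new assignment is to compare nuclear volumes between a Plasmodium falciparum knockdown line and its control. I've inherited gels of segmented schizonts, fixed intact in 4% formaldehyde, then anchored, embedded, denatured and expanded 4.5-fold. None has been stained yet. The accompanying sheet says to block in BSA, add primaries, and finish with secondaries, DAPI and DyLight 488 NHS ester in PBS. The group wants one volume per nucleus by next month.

The detail that catches my eye is that BSA appears in the block but is missing from the dye solution. Presumably it was left out to avoid consuming the ester. But even a blocked gel stained in plain PBS gives the protein-density pattern, with prominent rhoptries and centriolar plaques. With 3% BSA present during staining, the dye instead draws the host membrane, parasite plasma membrane and nuclear envelope. I need that envelope, because two nuclei merged by the software could masquerade as a knockdown phenotype.

I'll rewrite the sheet. The gels go back into PBS, get 30 minutes in 3% BSA, then receive primaries and washes. Next comes the ester at 10 µg/mL in 3% BSA/PBS, mixed with secondaries and DAPI, for 2.5 hours at room temperature on a gentle shaker in the dark. After three washes of 10 minutes in PBS with Tween-20, they re-expand in water. I'll take Airyscan stacks with 0.2–0.3 µm steps.

Support for this effect is thin and its size is unmeasured, so one control gel goes first, divided between the two diluents. I want single planes from the BSA piece to show the red cell's edge, parasite boundaries and a rim on each nucleus. Overall brightness won't settle it. Every filename will include the diluent.

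For analysis, I'll subtract the NHS image from the DAPI image, which deepens the dips between neighbours, and build automatically thresholded surfaces. In both lines I must look for merged or split objects and make sure subtraction hasn't eaten into the nuclei, since that would shrink my measurements.

Finally, I'll divide by 4.5 cubed, or about 91, and label the values as DNA-based volumes. The legend will make no claim of lipid specificity, because the reason these outlines appear is unknown.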